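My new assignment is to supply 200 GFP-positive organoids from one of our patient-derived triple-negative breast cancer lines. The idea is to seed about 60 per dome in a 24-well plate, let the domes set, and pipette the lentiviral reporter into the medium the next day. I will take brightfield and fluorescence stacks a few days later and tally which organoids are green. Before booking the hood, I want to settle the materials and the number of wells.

I should embed these in Matrigel mixed 1:1 with 0.5 wt% alginate microgels. With that gel I can expect roughly nine organoids in ten to turn green, whereas our ordinary Matrigel domes would give me almost none. The reporter expresses perfectly well in Matrigel, but the vector has trouble getting in once the gel has set. Keeping pure Matrigel would mean transducing in suspension first, which does not fit this schedule.

The microgels take three nights, so they go on the calendar first. On Monday I will prepare 0.5 wt% alginate with 0.1 wt% calcium carbonate, drip in pure acetic acid at 1:500, and leave it stirring at 1,000 rpm. On Tuesday I will blend for 60 seconds, strain through 100 µm, and spin for 20 minutes at 20,000g. That pellet spends the night in medium with 2 mM NaOH to neutralize. On Wednesday it moves into medium buffered with HEPES and bicarbonate for the last night.

On Thursday I will pellet it again, mix equal parts packed slurry and Matrigel at 4 °C, and seed. The domes need 5–10 minutes at 37 °C before I cover them with medium. I will not be generous with the slurry, since extra alginate alters crypt shape in mouse intestinal organoids. On Friday the vector goes on overnight.

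This gel is known to work for this organoid type, so the only thing I need to tune is the dose. I will include a short dilution series and one well without vector to set my threshold. The request is for positive organoids, and I will report them that way, since a green one can still hold unlabeled cells.

Planning on the low end of 0.8–0.9, I need 200/(60 × 0.8) wells, which is just over four. I will seed five composite domes for each dose I try, and start the alginate on Monday.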